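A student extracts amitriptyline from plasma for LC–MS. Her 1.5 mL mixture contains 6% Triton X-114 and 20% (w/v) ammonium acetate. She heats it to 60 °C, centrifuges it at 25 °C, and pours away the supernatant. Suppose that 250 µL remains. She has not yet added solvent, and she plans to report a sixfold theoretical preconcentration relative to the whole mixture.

**What might the 250 µL contain?**

It may contain both extract and salty water. At this salt concentration, the surfactant-rich phase can lie between two aqueous layers, and pouring leaves the lower one in place. That pattern has not been established for all conditions, so she should examine an undisturbed pilot tube for liquid below the viscous band.

**What should she do before adding solvent?**

If the lower layer is present, she should insert a microsyringe to the very bottom and gently draw it off. She should then re-spin to check for leftover water, measure the surfactant phase, and finally dilute it with ethanol. Repeating her original procedure would only reproduce the bias.

**If she were to withdraw 100 µL, what would the correct factor be?**

The surfactant volume would be 250 − 100 = 150 µL. The factor is mixture volume divided by surfactant volume, so it would be 1,500/150 = 10 before dilution. Correcting the arithmetic alone would not suffice, because the water dilutes the drug and carries salt forward until it is physically removed.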